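# Nifedipine alone can raise the Fura-2 Ca²⁺ signal in lung fibroblasts

In WI-38 human foetal lung fibroblasts imaged with Fura-2 at 23 °C, 1 µM nifedipine alone raises the Ca²⁺ signal. The usual test for L-type channels, preincubating with nifedipine before recording an agonist response, can hide this rise. You could therefore mistake the drug's own effect for channel block, or miss real block.

Nifedipine may activate another pathway, such as the calcium-sensing receptor, but this is not established. Alternatively, ultraviolet excitation may break it down into a product that raises Ca²⁺ or distorts the ratio. These steps apply either way.

1. Start recording before adding nifedipine, so that you have a drug-free baseline.

2. Check the drug alone. Record two minutes of baseline, then add fresh, light-protected 1 µM nifedipine, matching your experiment's full exposure time and illumination. Run matched vehicle on sister coverslips, and finish both with agonist to confirm responsiveness. If both traces stay flat before agonist, include nifedipine in step 3. If vehicle gives a rise, correct the solvent or solution exchange first. If only nifedipine does, drop it from this assay. This check shows whether the rise occurs, but not why.

3. Test for functional voltage-operated channels by potassium depolarisation, which is workable without nifedipine, though not shown to be better. Expect no response to 20 mM K⁺ in WI-38 cells, but that may depolarise too little to exclude channels. The first thing to try is about 50 mM KCl replacing equimolar NaCl. If that evokes entry, test a structurally unrelated L-type blocker alone, then against both depolarisation and agonist. This combination's performance in these cells is not established.

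4. If depolarisation evokes nothing, examine other entry routes by Ca²⁺ removal and add-back. Workable pretreatments are 20 µM RN-1734 for TRPV4 and 20 µM BTP-2 for store-operated entry. Together they remove most arachidonic acid-evoked entry in WI-38 cells, leaving little room for L-type channels if they act selectively.

Expect essentially every WI-38 cell at passages 5–14 to respond to nifedipine under these conditions. Other non-excitable cells may behave similarly, but the effect is not established for adult or fibrotic fibroblasts, other concentrations, other dihydropyridines, 37 °C or visible-light dyes. Light-protected nifedipine remains a standard test for L-type current in voltage-clamped cardiac or smooth muscle cells without ultraviolet illumination.

Use ordinary preincubation when nifedipine is silent alone and blocks depolarisation-evoked entry at your dose, exposure time and imaging settings. Otherwise, leave nifedipine out, and accept an L-type contribution only if a blocker that is silent alone reduces both depolarisation-evoked entry and the agonist response.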